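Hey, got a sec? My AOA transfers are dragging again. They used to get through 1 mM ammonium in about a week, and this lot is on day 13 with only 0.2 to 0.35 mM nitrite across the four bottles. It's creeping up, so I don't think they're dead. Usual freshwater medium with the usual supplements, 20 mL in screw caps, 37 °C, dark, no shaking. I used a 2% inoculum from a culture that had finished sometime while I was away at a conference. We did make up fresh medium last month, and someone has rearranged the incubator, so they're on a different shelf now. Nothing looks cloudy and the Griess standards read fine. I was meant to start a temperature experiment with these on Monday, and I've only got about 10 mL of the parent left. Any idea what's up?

My bet is a long lag from the parent sitting without ammonium while you were away. AOA can be slow to recover, especially from a 2% inoculum. Yours have made far more than the roughly 0.02 mM nitrite you carried over, so measure again in two days. If they're accelerating, they should finish within about a week.

Next I'd suspect the new medium, particularly its pH or the peroxide scavenger. Check the pH and, if you use pyruvate or catalase, add fresh stock to two bottles at your usual dose. If those pull ahead, you have your answer. The shelf is less likely, but leave a thermometer in a bottle of water there overnight, and move them if it's off.

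Today, use 4 mL of the parent to start two 20 mL cultures at 10%, one in the current medium and one in an older or borrowed batch that works, or else one freshly made. If only the current batch drags, replace it. Keep the remaining parent dark at room temperature.

I'd push Monday back until one transfer runs at normal speed, since a recovery lag would confound your temperature comparison. Transfer the best bottle at 5 to 10% when it reaches about 0.7 mM nitrite, and start the experiment from that culture.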